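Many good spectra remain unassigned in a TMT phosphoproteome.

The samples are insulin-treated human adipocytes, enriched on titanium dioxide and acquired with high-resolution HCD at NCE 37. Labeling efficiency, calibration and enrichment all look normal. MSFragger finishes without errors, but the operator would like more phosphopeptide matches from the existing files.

Replace variable phosphorylation completely with labile mass offsets. Under labile mode, set 0, 79.96633, 159.93266 and 239.89899 for S, T and Y, and enable delta mass localization with the fragment remainder at −18.01056.

Collisions this energetic strip most phosphate from serine and threonine, so ordinary searches predict peaks that are scarcely there. Expect roughly a third more matched spectra, with a smaller rise in distinct peptides. Do not keep variable phosphate as a backup, even for peptides with several sites, since with TMT that tends to cost a few percent of matches. Localize afterward with PTMProphet in lability mode.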